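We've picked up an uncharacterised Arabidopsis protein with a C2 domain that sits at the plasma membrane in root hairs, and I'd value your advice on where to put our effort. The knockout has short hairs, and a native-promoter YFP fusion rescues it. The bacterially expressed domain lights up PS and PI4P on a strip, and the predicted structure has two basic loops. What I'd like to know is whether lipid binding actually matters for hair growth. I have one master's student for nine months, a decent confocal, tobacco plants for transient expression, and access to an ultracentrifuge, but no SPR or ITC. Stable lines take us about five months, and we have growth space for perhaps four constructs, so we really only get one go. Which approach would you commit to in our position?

I'd commit to complementing the knockout with lipid-binding mutants, after spending the first two months choosing them. That leaves five months for lines and two for phenotyping.

Design about six variants, replacing exposed lysines or arginines with glutamine or alanine, some singly and others two to four at a time, in each loop separately and in both. Test the purified domains by liposome co-sedimentation, since strips often mislead about specificity. You don't need SPR or ITC. Compare PC alone, 20% PS, 5% PI4P and both together, using roughly 1 to 2 µM protein and 0.5 mM lipid, spun at 100,000 g for 30 minutes. Include a no-liposome spin to catch aggregation, and test calcium if the loops carry conserved aspartates. In parallel, image the full-length YFP variants in tobacco. You want the smallest change that removes liposome binding while leaving the protein soluble and intact.

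Don't choose on lost localisation, because basic residues can also bind proteins, and the most cytosolic mutant may have lost both contacts. Check any candidate partners by co-IP in tobacco. To test the lipid independently, image your rescued line during 30 minutes in 30 µM phenylarsine oxide to deplete PI4P, bearing in mind that PS could still hold it there.

Use your existing native-promoter backbone for four constructs: the best mutant, a second with different substitutions, the best mutant with an independent membrane anchor, and wild type with that anchor. Your rescued line is already the positive control. A myristoylation and palmitoylation signal is a good anchor if the N terminus tolerates additions. If both mutants fail and anchoring restores growth, you have strong evidence that targeting matters. An anchor can also bypass a lost protein contact, so the case for lipids is much firmer if depletion displaces the wild type too. Anchored wild type tells you whether the anchor itself interferes.

If the mutants lose liposome binding but stay at the membrane in tobacco, replace the anchored pair with a stronger mutant and a C2 deletion, since binding might regulate activity instead. If only those two fail to rescue, conclude that the domain is needed and leave the lipid's role open.

Select by seed fluorescence if you can add it easily, as this lets you score hairs in 15 to 20 independent T1 seedlings per construct without antibiotic stress. Confirm in three T2 lines with expression matching your rescued line, measuring hairs blind on at least ten roots each. Sow the knockouts in the first few weeks so they're flowering when the constructs are ready.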